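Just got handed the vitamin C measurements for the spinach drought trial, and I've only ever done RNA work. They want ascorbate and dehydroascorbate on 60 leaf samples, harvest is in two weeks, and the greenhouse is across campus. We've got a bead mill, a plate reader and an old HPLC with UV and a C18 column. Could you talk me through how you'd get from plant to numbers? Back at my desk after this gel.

I'd freeze the leaves in the greenhouse, extract in acid and use the HPLC. You measure ascorbate directly, reduce a second aliquot to get the total, and subtract for dehydroascorbate.

Harvest as you would for RNA, putting about 100 mg into preweighed tubes and straight into liquid nitrogen, then store at −80 °C. Match leaf age and time of day. Weigh and dry a matching piece too, because drought inflates results per fresh weight.

Mill frozen, add 1 mL of cold 5% metaphosphoric acid with 1 mM EDTA, spin cold and filter. Treat one aliquot with 5 mM TCEP for about 30 minutes at room temperature, and dilute the other equally without it.

Inject 10 µL with 50 mM phosphate, pH 2.5, at 0.8 mL/min, reading at 245 nm against fresh 10 to 500 µM standards in extraction acid. Do about 12 samples daily, keeping extracts cold and dark, since oxidation creates false dehydroascorbate.

Practice on spare leaves this week. Aim for 90 to 110% spike recovery, and check that longer reduction doesn't raise the total. Healthy leaves are usually at least 80% reduced. If the HPLC won't give a clean peak, use the ascorbate oxidase assay at 265 nm with neutralized extracts in UV-transparent plates.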